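Why should beads coated with the wrong DNA capture lead? In dilute buffer they do, even without a sequence designed for the purpose. The backbone and support offer so many indiscriminate contacts that recovering the metal tells you little about recognition.

And why should indocyanine green change its spectrum inside a thin PTFE tube? Probably it sticks and clumps on the wall, which would also explain its ring-shaped photoacoustic image. In both examples, the material holding the experiment has a say in the result.

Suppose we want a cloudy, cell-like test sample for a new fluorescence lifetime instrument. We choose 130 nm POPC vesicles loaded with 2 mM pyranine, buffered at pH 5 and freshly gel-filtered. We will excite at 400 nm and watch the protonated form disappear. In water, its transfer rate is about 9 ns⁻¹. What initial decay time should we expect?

Think about how much boundary surrounds each little pool of solution. Where sites outnumber solute molecules, none needs to bind strongly. Here the inner leaflet replaces the beads and tubing, with over a hundred millimolar lipid, and pyranine probably associates with it. If we expected 110 ps, we could accuse a healthy detector of being sluggish. These vesicles are too small to show us a ring, so we need a kinetic check.

Expect about 200 ps, or 5 ns⁻¹. That slowing is an empirical fact which no analogy would give you, and it is too thinly established to calibrate against. Validate the instrument with free dye in matched buffer, then fit the vesicles with a floating rate. Filter them just before use, since external dye restores a bulk-like decay. And if you want a sample that reports transfer at the surface, tether the dye to a lipid, because trapping it is not enough.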